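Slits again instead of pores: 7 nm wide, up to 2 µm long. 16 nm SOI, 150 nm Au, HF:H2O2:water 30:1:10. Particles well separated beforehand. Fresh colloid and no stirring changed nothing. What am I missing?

You probably have too much peroxide. Assuming 49% HF and 30% H2O2 stocks, your bath is about 240 mM peroxide. That mix is HF-rich enough for straight pores in bulk silicon, but in a thin film the gold can travel sideways, probably because the oxide blocks the way down while ample oxidant keeps it etching. Large particles open only a few nanometers of a film this thin, so a moving 150 nm particle can leave a 7 nm slit. Well-separated particles and no change with fresh colloid or a still bath argue against aggregation and flow.

I'd keep the gold and cut the peroxide to about 20 mM with the HF still concentrated, using fresh HF:H2O2:water at 320:1:160 under full HF precautions. Run 60, 30 and 15 seconds, with one chip in your old bath as a control. Expect pores around 4 to 5 nm, so plan on TEM.

Image a chip by SEM before stripping the gold, surveying several micrometers. Slits ending at particles suggest mobile catalyst, whereas a circular undercut in the oxide indicates a round pore, even beside a faint surface track. The peroxide threshold may differ for your wafers, so if slits persist, halve it again at fixed HF.

Cracking is also worth checking, since HF passing through an opening undercuts the buried oxide and leaves silicon that can split on drying. Look for tapered tips and matching edges. If you see those, shorten the etch and dry from isopropanol, or use critical point drying.

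If you still get slits and need only a few pores, TEM drilling or controlled dielectric breakdown on a suspended membrane is the practical fallback.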